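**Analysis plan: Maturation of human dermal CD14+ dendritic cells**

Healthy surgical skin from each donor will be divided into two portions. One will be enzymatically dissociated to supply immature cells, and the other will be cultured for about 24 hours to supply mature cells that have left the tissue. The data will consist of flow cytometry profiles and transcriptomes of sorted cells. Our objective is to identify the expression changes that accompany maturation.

**Primary requirement.** We will sort CD14+CD1c+ cells from both portions. Digests also contain non-autofluorescent CD14+CD1c− macrophages, which express little CCR7 and remain in the dermis during culture. A total CD14+ comparison would report their absence as maturation. If they contribute a fraction f of digest RNA, unchanged dendritic-specific genes appear to rise about 1/(1−f)-fold. Removing CD1c+ cells as contaminants would be worse, since it discards the migratory subset.

**Procedure**

1. We will confirm that our type IV collagenase preserves the panel's markers and pilot the yield of the scarce target cells.
2. We will select live, single CD45+HLA-DR+CD3−CD19− events, then exclude autofluorescent macrophages and XCR1+ cDC1.
3. On a plot of CD14 against CD1c, we will collect double positives, leaving out CD14−CD1c+ cDC2. Each preparation will have its own fluorescence-minus-one controls, and CD1c-dim cells will be included.
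4. Digest CD14+CD1c− cells will be sequenced separately as a macrophage reference.
5. Expression will be compared within donors. Decreases that match the reference will be flagged as possible contamination.

**Verification.** Results from other laboratories are mixed, and evidence for macrophage retention and CD1c stability is thin. We will therefore digest the remaining explants, expecting CD14+CD1c− cells to be present there and scarce among emigrants. We will also culture each fresh subset for 24 hours to test whether CD1c− cells gain CD1c.

Fresh targets should be CLEC5A-high and surface DC-SIGN-negative, with less Siglec-1 than macrophages. Lectins will not define gates, because several are lower on emigrants. CD80 and CD86 will serve only as maturation readouts, and surface CD83 may remain negative.

**Interpretation.** Digestion may induce maturation transcripts and narrow the contrast. Matched gates cannot distinguish maturation from other culture effects, and conclusions will not extend to inflamed skin.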